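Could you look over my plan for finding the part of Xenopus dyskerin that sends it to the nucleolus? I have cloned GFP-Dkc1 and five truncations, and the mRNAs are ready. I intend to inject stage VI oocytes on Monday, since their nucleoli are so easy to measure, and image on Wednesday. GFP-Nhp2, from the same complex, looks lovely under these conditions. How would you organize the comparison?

Move the series to embryos. Tagged dyskerin enters oocyte nuclei without detectably accumulating in nucleoli, even though Nhp2 does, so your truncations would have no targeting to lose. Those nucleoli are already assembled, and their dyskerin probably seldom gives up its place, although that explanation is untested. In embryos, dyskerin does accumulate.

Try 100–500 pg of full-length mRNA at the one- or two-cell stage, with fibrillarin as a control, and image about a day later, after gastrulation. Settle on the lowest clearly visible dose. Once full-length Dkc1 is enriched over the nucleoplasm, compare your five truncations against it.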